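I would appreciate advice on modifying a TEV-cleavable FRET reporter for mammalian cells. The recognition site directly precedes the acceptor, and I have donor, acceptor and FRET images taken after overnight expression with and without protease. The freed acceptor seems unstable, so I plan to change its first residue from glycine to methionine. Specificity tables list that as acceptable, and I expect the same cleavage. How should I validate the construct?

Keep the glycine and build a version with a charged spacer of about ten residues between the site and the acceptor. A site against a folded domain can remain mostly uncut overnight. Methionine may then return FRET almost to the control level, whatever the in vitro tables allow.

Start with your existing images. Correct single-cell efficiencies for bleed-through and direct acceptor excitation, then divide the value with protease by the value without. This ratio, R, is roughly the fraction still intact.

Next, vary the protease plasmid dose. If R keeps dropping and cells differ widely, you have no cleavage speed to spare. Compare the original and spacer versions at an equal dose below saturation.

Also follow the calibrated donor-to-acceptor ratio, since the spacer may cure your acceptor loss too. A rise suggests degradation, although the proteasome's role is tentative and needs testing with an inhibitor.

Adopt the redesign if modest protease gives consistently near-zero R and a donor-to-acceptor ratio near one. Experience is limited to a few related reporters, so confirm this in your cells.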